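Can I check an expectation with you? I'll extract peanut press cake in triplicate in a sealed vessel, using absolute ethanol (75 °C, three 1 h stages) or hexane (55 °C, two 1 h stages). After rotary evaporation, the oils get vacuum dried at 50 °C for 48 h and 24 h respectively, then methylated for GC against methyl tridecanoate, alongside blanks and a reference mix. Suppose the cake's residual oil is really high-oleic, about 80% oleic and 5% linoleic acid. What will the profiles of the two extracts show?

I'd expect both to mirror the residual oil. Could the hot solvents skew that? Ethanol does pull out more phospholipid and other polar material, but triglycerides still supply nearly all the fatty acids, and repeated hot stages leave little room for fractionating them. Oxidation would take linoleic acid first, but there is little here, and high-oleic oil tolerates three sealed hours at 75 °C well. Drying at 50 °C under vacuum offers very little oxygen. Co-extracted sugars might lower the fatty acids per gram of ethanol extract, without changing their proportions. So your expectation holds, and both profiles should show about 80% oleic and 5% linoleic acid, with only minor differences.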